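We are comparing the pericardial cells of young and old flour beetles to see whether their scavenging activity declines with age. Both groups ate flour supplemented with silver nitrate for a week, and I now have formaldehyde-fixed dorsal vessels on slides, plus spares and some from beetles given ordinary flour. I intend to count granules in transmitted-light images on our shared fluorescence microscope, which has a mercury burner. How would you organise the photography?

Such images arise when cells store ingested silver in inclusions whose colour also depends on the light they have received. In fixed fly nephrocytes these can remain yellowish, and be undercounted, until UV permanently browns them. Beetle tissue may differ, so first compare a spare before and after exposure, lengthening it until darkening stops. Start with about 10 seconds of mercury light through the DAPI cube. If browning occurs, focus each field in brightfield, apply that same timed dose, then photograph by transmitted light. Treat both ages and the ordinary-flour controls identically; the latter should lack brown granules.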